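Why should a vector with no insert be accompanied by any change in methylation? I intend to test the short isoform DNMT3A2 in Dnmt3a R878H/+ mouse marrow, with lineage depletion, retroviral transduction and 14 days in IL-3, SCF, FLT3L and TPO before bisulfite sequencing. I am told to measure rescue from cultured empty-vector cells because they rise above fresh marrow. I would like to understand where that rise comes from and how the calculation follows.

The cause is unsettled, but the rise is real: after two weeks with empty vector, R878H/+ cells have more methylation at their hypomethylated regions than fresh mutant marrow. One possibility is that culture sustains high DNMT3A expression, as it does in wild-type progenitors, and the enzyme refills those regions. That fits the genetics, since R878H/+ and Dnmt3b-null cells retain functional DNMT3A and both rise, while Dnmt3a-null cells barely move. Another is that depletion and culture enrich cells that were more methylated to begin with.

The calculation follows from what each sample has been through.

1. Sequence fresh mutant and wild-type marrow, and define the hypomethylated regions from them. Call their mean methylation over those regions F and W.

2. Cells given empty vector undergo depletion, transduction, culture and sorting. Call the net gain from that handling D. Their reading is E = F + D.

3. Cells given DNMT3A2 undergo the same handling and also receive the transgene's contribution, T. Their reading is C = F + D + T.

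4. Subtracting fresh marrow gives C − F = D + T. This is positive even when T is zero, which is how an inactive construct comes to resemble a partial rescue.

5. Subtracting empty vector gives C − E = T. D cancels whether it comes from new methylation or from enrichment, provided the transgene does not change which cells are selected.

6. The room left for rescue is W − E, which is smaller than W − F. Choose the number of mice with that narrower gap in mind. A strong rescue still stands clear of the background.

To give every arm the same handling, transduce one pool of depleted cells per donor in parallel with empty vector, DNMT3A2 and wild-type DNMT3A1 as the positive control. Culture them identically, sort transduced cells together on day 14, and score the regions from step 1 in each. Report C − E as the methylation restored by DNMT3A2.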